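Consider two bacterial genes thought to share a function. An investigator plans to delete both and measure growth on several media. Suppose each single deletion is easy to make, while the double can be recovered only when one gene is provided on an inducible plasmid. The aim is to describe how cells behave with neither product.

Try curing the plasmid before adopting depletion, which leaves residual protein. Vibrio cholerae O395 Δhnox ΔnosP requires a plasmid for construction, yet grows nearly normally once cured, although it carries an unintended nadC deletion. Other mutants need their own test.

Passage mutant and plasmid-bearing parent for several days without antibiotic or inducer, and screen about 100 colonies each. Sequence before and after, testing extra mutations by restoring the gene and deleting it alone. Deplete if only the parent cures, or if cured clones are very sick or suppressor-dependent. Otherwise, assay the null, wild type and single mutants without either additive.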